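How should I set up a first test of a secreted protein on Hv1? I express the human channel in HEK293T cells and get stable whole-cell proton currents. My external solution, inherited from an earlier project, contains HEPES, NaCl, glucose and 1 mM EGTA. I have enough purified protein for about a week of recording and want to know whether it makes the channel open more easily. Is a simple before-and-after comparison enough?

Take the EGTA out first. In these cells, 1 mM external EGTA or EDTA moves activation roughly 40 mV negative by itself, and even a strong activator such as albumin can then add nothing. Your comparison could come out flat with a fully active protein.

1. Prepare a bath of 100 mM HEPES, 100 mM NaCl and 10 mM glucose at pH 7.5, with no chelator or added divalent ions. For the pipette, use 100 mM Bis-Tris, 100 mM NaCl and 10 mM glucose at pH 6.5.

2. Add 1 mM EGTA to a separate aliquot. Before spending much protein, compare plain bath, protein, EGTA and both together, all at the same pH. This tells you how much the chelator hides.

3. From −60 mV, apply 1.5 s steps up to +60 mV every 10 s. Calculate G = I/(V − Vrev), where Vrev is the reversal potential. Fit G = Gmax/[1 + exp(−zF(V − V½)/RT)] to obtain the half-activation voltage, V½. Use 500 µM albumin in plain bath as a positive control.

4. If your protein works, ask whether it merely removes inhibitory trace zinc. Repeat with H140A, which binds zinc about 30-fold more weakly. An undiminished response argues against that explanation.

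5. Look for a specific contact by mutating the S3–S4 loop or swapping it with that of an insensitive homolog. Be careful with H193, which also coordinates zinc.

6. Confirm association by FRET or single-molecule colocalization, using an unrelated protein of similar mass as the negative control.

If the response disappears in EGTA, you have not excluded direct action, because gating may already be saturated. Equally, a shift in plain bath does not prove binding. How chelators move gating is unresolved, and metal removal may contribute. Repeat step 2 whenever you change the protein or cell type.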